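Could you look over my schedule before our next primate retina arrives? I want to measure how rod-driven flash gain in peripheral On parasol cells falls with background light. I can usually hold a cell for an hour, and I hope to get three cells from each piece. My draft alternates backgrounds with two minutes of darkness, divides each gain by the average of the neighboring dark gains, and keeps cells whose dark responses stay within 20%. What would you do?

I would replace those interleaved dark blocks with a background near 0.05 isomerizations per rod per second (R*/rod/s).

A nonlinearity holds down small responses in darkness, so dark gain varies with flash strength and sits a little below the peak. That suppression seems weaker after light, even when almost no pigment has bleached. Your later dark blocks could therefore inflate the denominator, conceal rundown or push a good cell past your 20% limit. Recovery is poorly characterized, so you cannot count on two minutes.

Here is the order I would use.

1. Use a new piece whenever you need dark gain, since the first cell's backgrounds also expose its neighbors. Look for roughly 4–5 spikes to 0.001–0.002 R*/rod.
2. Record every dark response now, at several flash strengths.
3. Go straight to the 0.05 R*/rod/s reference. This level is a working convention, so check that doubling a weak flash doubles the response.
4. Alternate test backgrounds with the reference, giving 10 ms flashes at 1 Hz. Keep one reference flash throughout, but adjust test flashes to produce comparable responses below saturation.
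5. Subtract each trial's preflash baseline and divide by flash strength. Use this gain to judge settling. It takes seconds in dim light, although maintained firing may change beyond 200 seconds. After bright backgrounds, let reference gain level off.
6. Remove periods where reference gain has moved persistently by more than its trial-to-trial uncertainty.
7. Express gains relative to both the reference and the initial dark measurement, giving the dark flash strength. Expect the dimmest backgrounds to slightly exceed dark gain.
8. Fit G = Gmax/(1 + I/I0) across backgrounds I, letting Gmax vary. The half-gain background, I0, should be roughly 0.08 R*/rod/s, though that guide rests on few cells.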